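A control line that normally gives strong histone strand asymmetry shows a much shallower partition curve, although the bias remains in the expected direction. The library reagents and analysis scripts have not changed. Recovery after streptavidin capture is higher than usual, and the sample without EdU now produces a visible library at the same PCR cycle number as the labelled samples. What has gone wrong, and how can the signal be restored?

Unlabelled DNA is getting through the streptavidin capture and diluting the nascent strand signal. There are three likely reasons.

- The alkaline washes may have weakened, which is my first suspect. Make fresh 0.1 M NaOH with 0.05% Tween 20, wash at least three times with full resuspension, and change tubes before PCR.
- The beads may be binding nonspecifically. Try a fresh lot, remake the high-salt buffer, and check bead and DNA amounts.
- Old libraries may be contaminating the PCR. If a water blank amplifies, replace the working aliquots.

Compare old and fresh washes and beads by qPCR on clicked EdU and no-EdU input, aiming for a gap of at least five cycles. Then repeat the capture from saved material or fresh ChIP, since deeper sequencing won't restore the amplitude.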